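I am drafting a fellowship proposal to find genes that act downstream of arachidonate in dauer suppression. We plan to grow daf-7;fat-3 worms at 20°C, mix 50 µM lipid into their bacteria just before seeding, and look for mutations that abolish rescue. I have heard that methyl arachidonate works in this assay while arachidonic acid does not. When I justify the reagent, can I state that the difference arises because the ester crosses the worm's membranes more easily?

No, offer that only as a candidate explanation. You can state the difference itself firmly: under your conditions, methyl arachidonate reduces dauer formation and the free acid gives no detectable rescue. Easier entry would fit that pattern, but so would the acid being metabolized by bacteria, oxidizing or seeping into the agar before the worms feed.

Your screen needs a working rescue, since with the free acid even the parent strain would look unresponsive. Stir 5 µL of 100 mM ester in ethanol into the food for each 10 mL plate immediately before seeding. Give every line a matching ethanol plate, run the parent alongside, and count dauers at 72 hours. Hold cholesterol at 13 µM, and use 90 nM Δ7-dafachronic acid to confirm that the parent's arrest can be rescued.

In the proposal, write: "We will use methyl arachidonate, which, unlike the free acid, reduces dauer formation in daf-7;fat-3 animals when mixed into the food at 50 µM."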